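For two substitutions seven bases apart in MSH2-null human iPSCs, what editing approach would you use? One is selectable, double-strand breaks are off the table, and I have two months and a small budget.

I'd use one single-stranded oligo carrying both substitutions, without a nuclease. MSH2 loss removes the main barrier to oligo editing, and selection should often recover the neighbouring change too.

1. Order unmodified 40 to 45-mers with the pair centred, since changes near the ends tend to be lost. Try both orientations, because strand matters. Also order a 25-mer with the selectable change as an LNA at base 13, oriented so the other falls at base 6, and make linkages 6-7, 7-8 and 8-9 phosphorothioate. This guards against cuts between the changes, which terminal protection doesn't. The benefit in iPSCs is uncertain, so compare designs by double-edited colony yield.
2. In week one, run a kill curve. Then nucleofect about a million actively dividing cells per condition, starting with 100 and 300 pmol of oligo, and include a mock. Use 10 µM Y-27632 for the first day.
3. Allow three to four days before selecting, or about a week if resistance requires an existing protein to disappear. Expect rare events, so run several transfections.
4. Sequence the selected pool to estimate co-editing, and pick 24 to 48 colonies around weeks three to four. Sanger sequence both sites, expecting mostly heterozygotes.
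5. Bank two or three independent clones early and check their karyotypes. MSH2-null cells accumulate mutations, so keep passages low.

If the pilot gives no more colonies than the mock, switch to prime editing with one pegRNA encoding both changes, omitting the second nick to minimise double-strand breaks. I'd start there if you need both alleles edited and have a nearby PAM. Design it now to protect your deadline.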